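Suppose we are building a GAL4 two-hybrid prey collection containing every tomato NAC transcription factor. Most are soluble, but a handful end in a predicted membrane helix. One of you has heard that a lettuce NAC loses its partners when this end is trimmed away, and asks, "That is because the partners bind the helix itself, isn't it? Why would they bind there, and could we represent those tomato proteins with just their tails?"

The loss is real, but you are more certain of the reason than I am. Lettuce LsNAC069 keeps its signal without the conserved N-terminal domain, and loses it when roughly the last thirty residues go as well. Interactions confirmed in plant cells also require that region.

My best guess is that it either provides the contact surface or gathers the partners at a membrane. Some signal might instead come from helices associating rather loosely. A deletion cannot distinguish these accounts. Nor would I use tails alone, because a prey shortened from the N-terminus can acquire a partner that the whole protein rejects.

Several potato and Arabidopsis relatives give signals with anchors attached, though some close relatives do poorly, and the tomato proteins could vary too. We will therefore compare intact and anchorless versions before screening, using histidine and adenine selection, empty-vector and unrelated-protein controls, and expression blots.

Each anchored tomato NAC gets two wells, both with N-terminal activation domains. The first holds the complete protein through its native stop, and the second holds a deletion ending just before the helix.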